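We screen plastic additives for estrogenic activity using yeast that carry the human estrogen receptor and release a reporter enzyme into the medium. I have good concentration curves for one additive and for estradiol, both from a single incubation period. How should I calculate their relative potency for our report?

Repeat both full curves at several incubation times, adding lower concentrations. Your enzyme accumulates, so a slower activator can go on gaining apparent potency after the other levels off, which one incubation cannot reveal. At each time, divide estradiol's EC50 by the additive's, then test for drift in the log ratio across independent cultures. Compare onset too, using an earlier marker such as reporter mRNA at each chemical's EC80 from a specified time. If relative potency drifts, tabulate it by incubation time. Otherwise, give one value for the period tested.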